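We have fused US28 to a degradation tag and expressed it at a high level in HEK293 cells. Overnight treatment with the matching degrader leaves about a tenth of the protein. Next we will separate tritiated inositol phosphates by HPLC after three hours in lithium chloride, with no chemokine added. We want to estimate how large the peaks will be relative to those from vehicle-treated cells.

Each receptor signals spontaneously, but all share limited G protein, phospholipase C and substrate. Suppose output therefore saturates as R/(R + K), where R is the protein fraction remaining and K gives half the plateau. Dividing by vehicle output, 1/(1 + K), gives S = R(1 + K)/(R + K).

With a provisional K of 0.1, expect peaks about half their original size above background, five times the proportional estimate. Even undetectable receptor may signal strongly. Saturation is an unproven explanation, so fit K across degrader doses, subtracting background from receptor-negative cells.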